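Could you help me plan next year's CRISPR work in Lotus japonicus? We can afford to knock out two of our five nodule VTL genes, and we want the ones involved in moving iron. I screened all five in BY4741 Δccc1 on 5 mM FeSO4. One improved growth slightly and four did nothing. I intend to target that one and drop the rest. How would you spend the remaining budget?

Spend a little of it on rescreening before you drop those four. Some VTLs fail to rescue in BY4741 although they work in DY150, a W303 derivative, so your shortlist may reflect the host yeast.

Transform all five into DY150 Δccc1, alongside empty-vector, VIT1 and parental controls of matching background. Spot them with and without iron, and keep any that outgrow the empty-vector mutant. Little evidence exists on how often this happens, and your rescreen will show whether it did here. Then choose your two targets, remembering that yeast negatives may still transport iron in nodules.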